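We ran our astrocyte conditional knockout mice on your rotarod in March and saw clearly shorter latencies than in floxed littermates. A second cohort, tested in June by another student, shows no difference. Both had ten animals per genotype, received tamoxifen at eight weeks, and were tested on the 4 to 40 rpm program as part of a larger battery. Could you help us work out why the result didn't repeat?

My first suspect is a difference in how the students ran the test. Compare whether passive rotations counted as falls, how much training the mice received, and which tests came beforehand, since fatigue or practice can mask a deficit. Sustained activity might also expose one by taxing glial support. That is uncertain in mice, but if only March followed a demanding test, compare latencies before and after that test.

Plot both cohorts trial by trial. Worse June controls point toward procedure, while better June knockouts suggest clinging or weaker deletion. Check recombination in tissue from both cohorts, along with the tamoxifen preparation and the interval before testing. Compare sex and body weight too.

If those match, March may have overestimated the effect, as ten per group reliably detects only large differences. Test the genotype by cohort interaction before concluding that they disagree. To settle it, run about 20 per genotype with one blinded handler and rotarod first.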